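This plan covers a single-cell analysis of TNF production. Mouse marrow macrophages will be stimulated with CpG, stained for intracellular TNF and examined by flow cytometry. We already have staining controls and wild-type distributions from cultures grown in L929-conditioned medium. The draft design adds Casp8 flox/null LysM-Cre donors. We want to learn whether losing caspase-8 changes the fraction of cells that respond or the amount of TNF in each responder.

A quick reading of overlapping histograms would dismiss caspase-8 when both samples might still express it. Under the draft conditions, the surviving macrophages may be those that avoided deletion, and gating on live F4/80-positive cells would not reveal this. The suspected cause is that a lone floxed allele is lost early enough to kill progenitors, whereas removing two takes longer.

The design is therefore amended to use Casp8 flox/flox LysM-Cre marrow, differentiated with recombinant M-CSF at 100 ng/mL. Cre-negative flox/flox littermates will be processed identically. Neither Ripk3 deletion nor continuous necrostatin-1 will be used to obtain cells, since each would push the cytokine comparison toward no difference.

This approach has a mixed record across groups, and its mechanism has not been demonstrated. A preliminary culture must show adequate yield, comparable macrophage markers, and caspase-8 loss by both PCR and immunoblot.

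Validated cultures will receive 5 µg/mL CpG on day 7. For each mouse, we will report the TNF-positive fraction and its median fluorescence, together with the dead-cell fraction and LDH release.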